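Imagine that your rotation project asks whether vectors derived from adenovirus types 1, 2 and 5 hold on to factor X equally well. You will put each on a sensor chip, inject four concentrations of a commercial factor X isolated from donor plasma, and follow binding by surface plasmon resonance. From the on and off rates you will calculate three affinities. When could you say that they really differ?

You might answer that the reagent is shared, so its faults cancel. That requires every surface to respond to those faults alike. Factor X from plasma can disturb the measurement on certain adenoviruses, and a clean trace on one says nothing certain about another. Perhaps traces of factor Xa cut protein, or perhaps aggregates are responsible. We have only a passing report, with no established size or direction for the error.

Here is what to write down. Split the stock. Add GGACK, an irreversible Xa inhibitor, to one part at 125 micromolar, and leave it thirty minutes on ice. Mock-treat the other. Dialyze them apart in the cold, measure the protein again, and make repeated injections of each onto fresh surfaces of all three types.

Why keep both? We don't know how much GGACK helps or whether it alters binding. Two stable but different answers therefore settle nothing, and two unstable ones mean troubleshooting. When both are stable and coincide, compare your affinities. When only the treated part behaves, redo the whole comparison with treated protein.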